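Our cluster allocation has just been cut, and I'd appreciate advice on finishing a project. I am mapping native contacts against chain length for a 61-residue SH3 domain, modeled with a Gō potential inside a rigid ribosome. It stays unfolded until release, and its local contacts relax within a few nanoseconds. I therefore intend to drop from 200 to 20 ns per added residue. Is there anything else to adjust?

Validate that drop first, because quick local relaxation does not tell you how quickly the chain vacates the tunnel. Residues added too rapidly appear to jam together, creating spurious native contacts even in late folders.

Measure the escape time after release, and be wary if 20 ns falls well below it. Then collect at least 30 independent trajectories at each interval. Switch only if mean contacts match within uncertainty at all lengths. Otherwise, keep 200 ns once it matches 2,000 ns. Jamming remains an inference, which you can probe by seeing whether any surplus disappears with the ribosome removed.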